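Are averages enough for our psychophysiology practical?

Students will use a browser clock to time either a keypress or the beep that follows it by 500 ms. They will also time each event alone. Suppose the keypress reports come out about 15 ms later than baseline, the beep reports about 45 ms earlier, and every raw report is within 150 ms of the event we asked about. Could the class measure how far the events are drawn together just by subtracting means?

Subtracting baseline means is standard, and its weakness is that occasional reports of the wrong event also pull those means inward. This matters in online keypress-and-tone tasks with mixed delays, where some people's answers include a small cluster at the event they were not asked about. With a 500 ms gap, just 2% of such answers would imitate about 10 ms of binding.

In your case, however, all the raw reports fall within 150 ms of their targets. Each is therefore at least 350 ms from the other event. There are no wrong-event reports or distant lapses to distort the averages, and an error model would have nothing to account for.

For each student, subtract the keypress-alone mean from the mean keypress report on paired trials. Do likewise for the beep, measuring each report from the true time of its event. Then average each difference across students and give its confidence interval.

With the figures you suppose, go ahead and report 15 ms of action binding and 45 ms of outcome binding, keeping every student in.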